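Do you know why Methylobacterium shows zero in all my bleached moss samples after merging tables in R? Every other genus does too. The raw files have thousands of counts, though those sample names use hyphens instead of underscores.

The hyphens are almost certainly the cause. Your sample names didn't match during the join, which produced NAs that a later step probably turned into zeros.

- Confirm it with `setdiff(meta$sample, counts$sample)`, using your own object names. The bleached samples should be listed.
- Standardise the names in both tables, for example `counts$sample <- gsub("[-.]", "_", trimws(counts$sample))`, then merge again.
- If samples are column headers, import with `check.names = FALSE`, because `read.csv` converts hyphens to dots, and apply the same fix to `colnames(counts)`.

Afterwards, check that each sample's total matches the raw file, and rerun anything calculated from the old table. Putting `stopifnot(all(meta$sample %in% counts$sample))` before the join will catch this next time.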